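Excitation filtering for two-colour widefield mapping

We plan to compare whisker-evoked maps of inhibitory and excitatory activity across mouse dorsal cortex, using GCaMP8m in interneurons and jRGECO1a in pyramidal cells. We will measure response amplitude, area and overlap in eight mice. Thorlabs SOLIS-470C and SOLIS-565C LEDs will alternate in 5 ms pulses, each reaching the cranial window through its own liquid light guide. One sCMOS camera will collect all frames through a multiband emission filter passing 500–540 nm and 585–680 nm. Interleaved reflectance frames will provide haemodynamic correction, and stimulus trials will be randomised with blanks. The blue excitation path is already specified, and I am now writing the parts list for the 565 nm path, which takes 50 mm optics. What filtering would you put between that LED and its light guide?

The SOLIS-565C is much broader than its name suggests. It is a phosphor-converted LED, with output extending into both of your emission bands and some residual blue from the pump. Light scattered back from cortex is far brighter than fluorescence, so without filtering your jRGECO1a frames would mostly be reflectance images. Whisker stimulation changes blood volume, so those images could still produce convincing maps, and randomised blanks would not expose the problem.

The real choice is how much of that spectrum to keep. Widening the band initially buys more jRGECO1a excitation, but you only have the gap between 540 and 585 nm. As either edge approaches the emission windows, a small gain in fluorescence brings a steep rise in leakage, diluting ΔF/F and distorting your area and overlap measurements. The short edge matters as much as the long one, because your single camera accepts green light during red frames too. That rules out a simple shortpass, and alternating the LEDs does not help.

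A 40 nm band fits on paper, but LED output is imperfectly collimated, and oblique rays shift an interference filter's passband towards the blue. A 10 nm band would be safe but would discard photons you are likely to need in a 5 ms pulse. Around 25 nm leaves roughly 10 nm on each side while covering the excitation peak well.

The residual blue could excite GCaMP and photoswitch jRGECO1a, but a bandpass with wide blocking removes it, so you should not need a second filter. Heating is also unlikely to trouble a hard-coated filter at this diameter, since it reflects most of what it rejects.

I would buy one 50 mm hard-coated bandpass transmitting about 550 to 575 nm, with OD 6 blocking across both emission windows and strong blocking down to 400 nm. Mount it in the collimated beam, before the lens that focuses into the guide. I am confident in that specification, but overlay the actual excitation and emission curves, allowing for your beam angles, before ordering. Also make sure the reflectance frames have their own source within an emission window, because reflected light from this path should now be almost invisible to the camera.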